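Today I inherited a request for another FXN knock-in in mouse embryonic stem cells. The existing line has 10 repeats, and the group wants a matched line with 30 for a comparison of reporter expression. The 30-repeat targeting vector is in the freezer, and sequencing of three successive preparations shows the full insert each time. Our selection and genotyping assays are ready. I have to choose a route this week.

Do I need to grow this repeat inside the cells? That becomes useful when long vectors collapse, and at FXN I would then cut beside the tract with wild-type Cas9, since nicking may achieve nothing. But my vector already holds the desired length through repeated preparations. Screening for rare gains of unpredictable size would only add work. I will target, select and genotype as usual. Reports on repeat behavior vary between labs, so I will sequence the integrated allele to check that all 30 copies arrived.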